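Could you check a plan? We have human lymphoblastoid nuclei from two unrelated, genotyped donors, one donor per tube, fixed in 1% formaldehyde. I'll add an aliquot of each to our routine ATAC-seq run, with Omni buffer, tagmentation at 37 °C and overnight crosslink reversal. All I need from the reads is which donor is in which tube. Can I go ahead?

You are applying conditions devised for one preparation to another, which can leave the second performing below its best. That does happen with fixed nuclei: 55 °C gives them about 1.5 times the enrichment at transcription start sites that 37 °C does, whereas native nuclei do better at 37 °C. Someone hunting for weakly open promoters could lose by keeping the routine.

For that to mislead you, though, your answer would have to depend on how strongly reads gather at promoters. Yours depends on the alleles within the reads. Temperature may shift which sites get covered, but it can't give one donor the other's genotype. So yes, tagment at 37 °C with the rest of the run, reverse the crosslinks as planned, and match the covered variants against your two genotype files.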